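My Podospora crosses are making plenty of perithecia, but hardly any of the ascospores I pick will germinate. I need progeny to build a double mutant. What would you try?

Assuming this is P. anserina, check the medium first, because its ascospores stay dormant on ordinary growth agar.

1. Use fresh germination medium containing about 4.4 g/L ammonium acetate and 15 g/L peptone, plus any required supplements, for two to three days at 27 °C. Adding 5 g/L yeast extract often helps.
2. Collect ripe, black, naturally ejected spores on an agar lid, since dissected ones may be immature. Lift them gently with a little agar.
3. Plate spores from a wild-type cross alongside. If only yours fail, suspect a mutation affecting germination or spore viability.

In that case, pick large binucleate spores, where a wild-type nucleus can complement the defect, and recover homokaryons from their mycelium by protoplasting. Failing that, make the second mutation directly in one single mutant.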